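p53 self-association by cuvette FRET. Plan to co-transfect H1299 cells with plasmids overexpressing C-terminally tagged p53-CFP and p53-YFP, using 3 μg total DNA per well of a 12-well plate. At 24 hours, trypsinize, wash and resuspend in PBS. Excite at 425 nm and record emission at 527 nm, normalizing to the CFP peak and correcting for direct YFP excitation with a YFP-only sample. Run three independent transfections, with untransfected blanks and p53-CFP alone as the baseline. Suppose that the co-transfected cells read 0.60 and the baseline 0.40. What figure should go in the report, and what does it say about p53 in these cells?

The baseline of 0.40 is about what CFP's own emission tail should give at 527 nm, so it needs subtracting. Direct YFP excitation could also inflate the reading, but your correction handles that provided it is scaled to the YFP in each sample, measured by exciting YFP selectively. Expression would otherwise have to match between wells.

Following the protein from synthesis, p53 forms dimers largely as it is translated, so most dimers will carry two copies of the same colour. Mixed complexes arise mainly when those dimers pair into tetramers. Single-colour complexes, immature YFP and any cleaved CFP contribute donor light without transfer, while washing removes detached cells, possibly including the strongest expressers. These losses mostly dilute the signal. They prevent you from converting it into a fraction of p53 assembled, but would not create the excess.

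Could overexpression produce transfer just by crowding the nucleus? Random encounters need acceptor concentrations approaching the millimolar range to give substantial FRET, and the tags' own weak association needs roughly 100 µM. Nuclear p53 is more likely to be in the micromolar range, where its tetramerization domain already associates efficiently. Crowding is therefore an unlikely explanation for an increase this large, although an oligomerization-defective L344P pair would test that directly.

Assuming the 0.60 is already corrected for blanks and direct excitation, report a net FRET emission ratio of 0.20, giving the 0.60 and 0.40 alongside it and the spread across transfections. It shows that overexpressed, tagged p53 self-associates in the recovered H1299 cells, most likely as tetramers. It is a relative index, so it does not mean 20% transfer efficiency or 20% of p53 in complexes, and it does not establish the oligomeric state at endogenous expression levels.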